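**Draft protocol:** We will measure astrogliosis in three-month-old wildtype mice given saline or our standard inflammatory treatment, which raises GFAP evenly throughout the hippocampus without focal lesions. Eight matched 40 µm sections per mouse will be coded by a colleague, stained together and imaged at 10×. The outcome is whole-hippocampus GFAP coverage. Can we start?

**Comments:** Biased outlining would be most reviewers' concern, but the coding takes care of it.

The outcome does collapse many cells into a single value, which misleads when some gain signal and others lose it. An enzyme's shape change can vanish from a fluorescence trace, probably because product release dims the signal just as that step brightens it. In plaque-bearing mice, GFAP loss between clusters can even pull coverage below wildtype. Not every lab sees that, so anyone studying plaques should check size-filtered, clustered coverage beside the total, by subregion.

Such masking requires parts that respond differently. Your treatment raises GFAP evenly, so the whole represents its parts, and ordinary coverage suits the job.

1. Outline each hippocampus and apply one fixed threshold.
2. Divide summed positive area by summed outlined area for each mouse.
3. Break the code and compare the groups.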